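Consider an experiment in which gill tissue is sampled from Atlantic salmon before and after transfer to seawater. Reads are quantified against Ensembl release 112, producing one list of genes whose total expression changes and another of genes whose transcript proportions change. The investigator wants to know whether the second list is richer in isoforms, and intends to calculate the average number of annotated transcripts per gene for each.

Before averaging, tabulate transcript counts across the entire annotation. In this release they stop at ten, apparently for technical reasons, although the cause is unconfirmed. Ten should therefore be read as "ten or more". A cap lowers a mean by p × e, where p is the fraction of genes at the cap and e is their average number of missing isoforms, which the annotation cannot reveal.

Report p for each list and the background, then remove ten-transcript genes from all three before averaging. This restricts the comparison to genes below the ceiling and does not recover the true means.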